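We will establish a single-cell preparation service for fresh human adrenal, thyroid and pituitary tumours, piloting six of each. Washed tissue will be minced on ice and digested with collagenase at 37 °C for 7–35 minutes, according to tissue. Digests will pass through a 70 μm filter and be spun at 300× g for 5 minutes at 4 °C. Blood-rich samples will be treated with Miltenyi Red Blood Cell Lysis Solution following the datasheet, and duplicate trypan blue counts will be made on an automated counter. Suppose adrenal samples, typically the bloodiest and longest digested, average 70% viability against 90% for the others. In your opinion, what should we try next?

Let's put up what differs for adrenal tissue: more blood, so more frequent lysis, and longer digestion. Could lysis be killing the tumour cells? This type of ammonium chloride reagent swells red cells through their abundant anion exchanger, and nucleated cells generally tolerate the short datasheet exposure. To explain our gap, it would have to kill over a fifth of the otherwise viable cells. We might lose a few per cent, as a rough estimate, so it is an unlikely main cause.

Now we look at digestion. Up to 35 minutes in warm collagenase, plus mechanical handling, could plausibly cost that much, particularly with fragile, lipid-rich cortical cells. We should also check the counter images, because lipid droplets and debris can distort trypan blue counts. A nuclear stain such as acridine orange with propidium iodide will quickly show whether the 70% holds.

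We should try shorter, gentler adrenal digestion next. Let's split each of the next few tumours across roughly 10, 20 and 35 minutes, keeping lysis unchanged, and compare both viability and live cells per milligram. If short digests release too few cells, we can collect freed cells into cold medium every ten minutes and keep digesting only the remaining fragments.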